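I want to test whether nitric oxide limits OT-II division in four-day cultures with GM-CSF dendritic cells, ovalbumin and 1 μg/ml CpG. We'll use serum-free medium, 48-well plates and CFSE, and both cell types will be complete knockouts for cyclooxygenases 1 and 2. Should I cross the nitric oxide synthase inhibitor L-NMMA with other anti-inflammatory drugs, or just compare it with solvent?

Inhibiting one suppressor and reading only division can mislead, provided that a second suppressor is there to maintain the arrest. With ordinary dendritic cells of this kind, CpG induces prostaglandin E2 alongside nitric oxide. L-NMMA then rescues little until 10 μM indomethacin is added, and nitric oxide looks unimportant.

Making that prostaglandin requires cyclooxygenase, however, and your cells have neither form. Nor is there serum to bring any in. The route that would hide your effect is already gone, and indomethacin would have no cyclooxygenase to inhibit.

Take the simpler option. Add 40 μM L-NMMA or solvent at setup, and on day four compare each with its own antigen-only control.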